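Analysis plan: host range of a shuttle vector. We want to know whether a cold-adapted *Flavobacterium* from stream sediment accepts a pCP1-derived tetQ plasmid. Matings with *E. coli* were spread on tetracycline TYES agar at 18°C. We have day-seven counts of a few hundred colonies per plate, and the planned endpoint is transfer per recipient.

In the related *F. psychrophilum*, tetracycline TYES can grow hundreds of plasmid-free recipient colonies by days 6–7, so our counts cannot establish transfer. We will repeat the mating beside a matched one using a plasmid-free donor. If that control grows, we will replace the tetQ coding sequence with aac(6′)-aph(2″) and select on 10 µg/mL gentamicin. In *F. psychrophilum*, this should give transconjugants in 3–4 days with a blank control, but our isolate needs its own check. We will report transfer only after restreaking colonies and extracting the plasmid.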